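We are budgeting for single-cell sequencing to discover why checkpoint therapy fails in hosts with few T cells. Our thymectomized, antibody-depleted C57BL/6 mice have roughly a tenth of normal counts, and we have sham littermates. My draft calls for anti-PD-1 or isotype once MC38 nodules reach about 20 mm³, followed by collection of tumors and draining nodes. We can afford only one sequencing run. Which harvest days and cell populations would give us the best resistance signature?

Your draft may sequence two groups of responders, since even a depleted T-cell pool can handle such small MC38 tumors. Secure a difference in drug benefit before spending the run.

Begin with a growth pilot of anti-PD-1 versus isotype in both hosts, enrolling at several sizes that include 100–200 mm³. Larger tumors respond in some laboratories and fail in others, so antibody alone may be enough for you.

Should it fail to distinguish the hosts, enroll thigh tumors at 100–150 mm³. On day 0, all four arms get 12 Gy to the tumor and 4 mg/kg intraperitoneal cisplatin. Follow with 10 mg/kg intraperitoneal antibody or isotype on days 2, 5 and 8. You are looking for benefit confined to shams, assessed by the host × treatment × time term in a mixed model of log volume. This regimen has little replication, so reproduce the separation yourself.

Then use flow cytometry in separate mice on days 6, 9 and 12 to choose your harvest. Count PD-1-positive tumor CD8 cells separately, because bystanders can preserve the total. In nodes, use absolute CD44-positive, PD-1-positive CD8 numbers. Your signature would then describe resistance after chemoradiotherapy.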